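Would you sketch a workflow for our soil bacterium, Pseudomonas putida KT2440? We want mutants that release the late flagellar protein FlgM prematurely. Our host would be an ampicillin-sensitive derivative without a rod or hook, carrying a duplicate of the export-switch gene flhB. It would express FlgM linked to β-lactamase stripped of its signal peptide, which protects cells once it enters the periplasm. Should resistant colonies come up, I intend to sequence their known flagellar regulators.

Delete the export-pore gene fliP in a copy of each survivor and retest it on ampicillin, beside the original isolate and the parent. This tells you whether resistance needs the flagellar exporter at all.

In Salmonella with two flhB copies and no rod, hook or export inhibitor Flk, the same selection produces two classes that a regulator panel misses. One has mutations in secY and very likely exports the reporter by the general Sec pathway. The other has an altered flagellar pore and requires the hook-length ruler FliK despite lacking a hook. Whether P. putida behaves alike is an open question, but if so, your panel would leave both kinds unexplained and indistinguishable.

Where resistance survives the deletion, shelve the isolate as nonflagellar. Sequence its secY and the reporter's upstream junction, looking there for a deletion that added a signal peptide.

Where resistance is lost, keep the isolate and map its mutation. Sequence fliP, fliQ and fliR along with flhB, flhA and fliK, and pursue whichever locus the mapping supports.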